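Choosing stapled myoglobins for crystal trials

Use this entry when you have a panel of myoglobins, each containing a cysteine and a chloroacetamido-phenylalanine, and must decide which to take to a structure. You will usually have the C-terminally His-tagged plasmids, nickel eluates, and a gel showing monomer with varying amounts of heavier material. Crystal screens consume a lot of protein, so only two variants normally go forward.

Do not shortlist from that gel. His tagging with nickel purification can produce dimers and oligomers even at good staple sites.

1. Insert a TAA stop before each tag and express again, because cleaving the tag later may be too late.
2. Lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0. Mild acidity should slow thiol reactions.
3. Bind clarified lysate to SP Sepharose and elute with a gradient to 500 mM NaCl. Check fractions for amber-truncated chains, which the tag previously excluded.
4. Concentrate and incubate overnight near pH 8.5 so that remaining staples can close.
5. Exchange into 50 mM potassium phosphate, pH 7.0. Rank variants now, by densitometry beside the unstapled parent. Long-range staples run faster, and a 36 Da loss confirms closure.
6. Check melting temperature, heme retention and activity, since closure can impair function.
7. Pass the best two over Superdex 75, because some dimer can persist and hinder crystallization.

The evidence against tags is qualitative and limited to myoglobin. Run your old eluates alongside to see whether the route mattered.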